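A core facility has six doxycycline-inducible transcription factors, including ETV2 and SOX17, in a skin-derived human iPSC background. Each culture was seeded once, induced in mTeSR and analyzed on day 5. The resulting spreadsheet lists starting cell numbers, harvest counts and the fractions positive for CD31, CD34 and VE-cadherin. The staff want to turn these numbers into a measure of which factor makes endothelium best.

A cell becomes positive when a factor acts in surroundings that permit conversion. Write the measured fraction as p(f, m, r), for factor f, base medium m and replating choice r. The spreadsheet fixes m and r, so its order generalizes only if changing them preserves that order.

This cannot be assumed. Changing r can move SOX17's VE-cadherin score by about an order of magnitude, while changing m can move ETV2's conversion about threefold. It follows that both must vary for every f before ranking.

Let m cover mTeSR, LaSR basal and plain DMEM/F12 without insulin, with added growth factors and maintenance medium fixed. Initiate induction at about 10% confluence and also near confluence. Let r cover undisturbed culture and day 2 Accutase dissociation, followed by seeding at about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and doxycycline. Uninduced wells define background.

Replating alters matrix, contacts, density and ROCK inhibition together, so isolating density requires matched sparser and denser replatings. Its benefit rests largely on one SOX17 line and must be measured for each new case.

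Now suppose N cells start, a fraction q of the day 2 suspension is replated, and H cells are harvested. The pH positive cells descend from the equivalent of qN starting cells, giving:

Yield = (p × H) ÷ (q × N).

For undisturbed wells, q is 1. Evaluate each marker separately.

The remaining variables are tuned next. Test three to five induction days after replating, and doxycycline doses spanning 500 ng/mL. Supply missing CD31 with 25 ng/mL FGF2 from day 2, then compare E8 and TeSR maintenance.

Rank factors by fraction and yield under their own best conditions, rejecting those that remain low everywhere despite verified expression. Because markers do not establish function, finish with a second line, acetylated LDL uptake, tube formation and TNF-α induction of ICAM1.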